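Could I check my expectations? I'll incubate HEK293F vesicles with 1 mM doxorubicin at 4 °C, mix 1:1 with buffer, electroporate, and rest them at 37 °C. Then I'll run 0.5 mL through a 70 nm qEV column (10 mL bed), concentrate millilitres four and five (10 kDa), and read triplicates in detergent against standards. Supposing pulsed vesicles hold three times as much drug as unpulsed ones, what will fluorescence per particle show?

Let's follow the drug through to the reading. After mixing we have 0.5 mM doxorubicin, so we put about 250 nmol on the column, and the vesicles probably carry only a small part of that. Could free drug come through with them? If the unpulsed vesicles held roughly 1 nmol, an equal carryover in both samples would turn a threefold difference into twofold, and that needs just 0.4% of the input.

Now we look at where we collect. A 10 mL bed has a void volume of roughly 3 mL, so millilitres four and five catch the vesicles. Doxorubicin is small enough to enter the pores fully and should emerge around a bed volume, or later if it sticks. Our 0.5 mL load leaves those peaks well apart, and the 10 kDa filter passes free drug instead of concentrating it. Appreciable dissolved carryover is therefore unlikely.

Could the pulse make drug precipitates or vesicle clumps that elute early? It can, but they would have to supply a substantial share of the recovered drug or particle count. Large material tends to be retained on the column, and we have no particular sign of heavy aggregation here. A pulsed drug-only sample and the particle size distributions would reveal it.

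We might also wonder about self-quenching, since tightly packed doxorubicin fluoresces weakly. The detergent deals with that by releasing the drug into the whole well. With standards in the same detergent and readings in the linear range, signal follows the amount of drug, while dividing by particle number corrects for unequal recovery.

So we should expect about three times the blank-subtracted fluorescence per particle in the pulsed sample. We count particles before adding detergent, and the standards then convert that signal into drug per vesicle.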